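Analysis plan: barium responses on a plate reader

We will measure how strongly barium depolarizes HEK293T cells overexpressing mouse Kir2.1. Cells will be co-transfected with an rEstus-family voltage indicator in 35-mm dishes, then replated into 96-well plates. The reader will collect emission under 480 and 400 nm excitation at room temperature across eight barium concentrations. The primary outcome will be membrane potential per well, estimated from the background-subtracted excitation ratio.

An ASAP-type indicator's signal depends on co-expressed Kir2.1 as well as on voltage. In HEK293T cells, the overexpressed channel compresses the response and moves its midpoint positive. Taking a ratio is no safeguard, as the 480/400 nm ratios of rEstus-NI and ASAP5 are distorted too. A channel-free standard curve would thus bias the estimates, however many wells we averaged.

We will therefore use rEstus2s-A79W, whose S1 substitution all but removes interference from mouse Kir2.1 in this line. Each dish will receive 0.5 µg of sensor DNA and 0.5 µg of channel DNA before replating, because protection is established only at that dose.

To validate our ratio readout, we will clamp several cells per group from −120 to +80 mV, comparing sensor plus channel with equal sensor DNA plus filler. We will verify channel current and include strong expressers. Any mismatch will be resolved before plates are run. Once response size, midpoint and scatter agree, we will convert well ratios using an rEstus2s-A79W calibration referenced to the reader's optics.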